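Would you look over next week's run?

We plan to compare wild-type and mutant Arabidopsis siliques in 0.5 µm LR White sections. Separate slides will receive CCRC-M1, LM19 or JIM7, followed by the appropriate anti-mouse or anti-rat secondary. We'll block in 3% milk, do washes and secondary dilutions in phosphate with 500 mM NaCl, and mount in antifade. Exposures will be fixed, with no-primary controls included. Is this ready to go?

One thing catches my eye: a single additive is present at high concentration for every probe, and nothing in the design tests it. Weak side effects become substantial when their source so greatly outnumbers the reactants. Ordinary phosphate buffer does this to the enzyme KPC-2, competing with its substrate so that efficiency reads low while the data look perfectly orderly.

For you, the additive is NaCl. That concentration is normal for CCRC antibodies, but LM and JIM antibodies can bind inconsistently in it, probably because it weakens their contact with the glycan. The size of the effect hasn't been measured. Faint or uneven pectin labelling could pass for a mutant phenotype or a bad anti-rat secondary, and no-primary controls wouldn't expose it.

Make one change before starting. Keep CCRC-M1 as planned, but give LM19 and JIM7 a buffer of 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Use it for every wash and for diluting their secondary, in both genotypes. Put their no-primary controls in it too, as background may rise. If labelling is faint, compare adjacent sections and known positive tissue at both salt levels before ordering a new secondary.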